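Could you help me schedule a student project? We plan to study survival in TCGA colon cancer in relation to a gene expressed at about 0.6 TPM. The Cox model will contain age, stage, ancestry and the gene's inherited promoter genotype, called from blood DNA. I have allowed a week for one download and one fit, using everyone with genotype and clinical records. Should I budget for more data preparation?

A faint gene and a single download made me pause. A confidence interval treats the supplied values as given, so it omits any uncertainty about how they were produced. When the predictor is expression near 1 TPM or below, standard pipelines can rank the same patients quite differently, probably because reassigning a few reads matters so much. Such a project needs two quantifications, a measure of their agreement, and identical per-standard-deviation Cox models on the same patients.

For that trouble to arise, though, RNA counts must enter the analysis. Your predictor comes from DNA, and expression determines neither the covariates nor who is included. Requantifying every transcript would leave your data table unchanged. Keep the week as scheduled, fit the model once, and report the genotype's hazard ratio with its interval.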